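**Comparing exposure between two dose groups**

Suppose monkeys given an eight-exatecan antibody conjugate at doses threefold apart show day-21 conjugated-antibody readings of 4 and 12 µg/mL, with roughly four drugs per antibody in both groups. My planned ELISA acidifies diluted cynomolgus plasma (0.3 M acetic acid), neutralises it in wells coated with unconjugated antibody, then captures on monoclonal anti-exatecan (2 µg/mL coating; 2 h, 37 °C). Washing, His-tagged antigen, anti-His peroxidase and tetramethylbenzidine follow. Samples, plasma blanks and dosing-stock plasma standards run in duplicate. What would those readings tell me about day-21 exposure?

We start in the monkey, where an antibody that carried eight exatecans now averages four. Our plasma holds partly loaded conjugate, perhaps some bare antibody, and a little released drug. Bare antibody will wash away, as it should in this assay. Free exatecan could compete for capture, but it clears far faster than the conjugate, so there should be too little to matter.

Next we acidify, freeing conjugate from anti-drug antibodies, and neutralise over unconjugated antibody to hold those back. Could the payload itself change? Exatecan's lactone opens at plasma pH and closes in acid, and a monoclonal may prefer one form. Aged samples and freshly spiked standards could start with different proportions. However, the shared acid step and two hours at 37 °C push them towards the same mixture, and both dose groups have spent the same time in plasma. We have little reason to expect a difference between groups.

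At capture, we ask which molecules get left behind. Those with four drugs have fewer handles than our eight-drug standards and may be retained less efficiently. That needn't halve the signal, because one good attachment can suffice and we then detect the antibody's antigen-binding sites, without counting its drugs. The size of any shortfall needs a test with lower-loaded conjugate. But if recovery were, say, 70%, our true values would be about 5.7 and 17 µg/mL, still threefold apart. To distort the ratio we would need different recovery between groups, which their similar loading makes unlikely.

So, with both read within the curve, we conclude that the higher dose gives about three times the day-21 concentration of antigen-binding conjugated antibody, consistent with dose proportionality at that time. Matched loading implies about threefold more conjugated exatecan too. We report 4 and 12 µg/mL as dosing-stock equivalents, and would need the full time course to compare cumulative exposure.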